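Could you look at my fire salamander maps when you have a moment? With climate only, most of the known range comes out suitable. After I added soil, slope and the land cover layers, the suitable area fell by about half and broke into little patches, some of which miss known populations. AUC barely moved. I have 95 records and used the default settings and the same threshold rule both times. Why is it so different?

My best bet, from your description, is that the second model is overfitted. Soil, slope and a full land cover set can leave 95 records supporting dozens of predictors, and default settings often allow very flexible curves. Some shrinkage is reasonable, since salamanders occupy only part of their climatic range, but missing known populations without improving AUC is a warning. AUC measures ranking, so very different maps can score alike.

I would refit with six to eight predictors: three or four climate variables, slope, combined broadleaf and mixed forest cover, and a soil variable only if you have a reason for it. If you are using Maxent, try linear and quadratic features with regularisation multipliers from 1 to 4, which ENMeval can compare for you.

The next possibility is a mismatch of scale. Climate varies smoothly, whereas soil and cover change from cell to cell, so an imprecise record or a small wooded ravine can appear to be farmland. Remove records with uncertainty larger than a cell, and try forest cover averaged within 1 to 2 km. Also check for gaps in the new layers, as soil maps often omit towns and water.

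The threshold may be exaggerating the difference, because the same rule gives a different cutoff for each model. Compare the continuous maps, then threshold both to retain 90 percent of the records.

The quickest check is to extract predictions and predictor values at the missed populations. Missing values point to layer gaps, implausible habitat to scale or location error, and scores just below the cutoff to the threshold. Low scores in good habitat, especially with jagged response curves, suggest overfitting. If you used consensus land cover such as EarthEnv and suitability falls with nearly every class, check whether the patches sit where even the highest land class score is unusually low, since they may be following disagreement among the source maps.

Finally, compare the climate, full and reduced models on the same four or five spatial folds, looking at omitted presences as well as AUC. If the reduced model does no better, keep the climate model, describe it as climatic suitability, and overlay woodland to guide surveys.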